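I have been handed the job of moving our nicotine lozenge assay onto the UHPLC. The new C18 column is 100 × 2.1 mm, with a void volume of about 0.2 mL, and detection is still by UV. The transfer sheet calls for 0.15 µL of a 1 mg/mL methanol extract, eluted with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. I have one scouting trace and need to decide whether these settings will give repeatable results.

Where retention relies on a low concentration of chaotropic counterion, injections smaller than a thousandth of the void volume can still give misshapen, irreproducible peaks. Mine is 0.075%, so its size offers me no assurance. The narrower column has the same chemistry.

I could inject less. Half a microlitre is the fallback on a 150 × 4.6 mm column, and scaling by column volume gives 0.5 × (100/150) × (2.1/4.6)², or about 0.07 µL. I doubt our autosampler delivers that precisely.

I will therefore take the salt to 20 mM and have the final extracts and standards made in eluent. If the run becomes too long, I will adjust temperature or acetonitrile and leave the salt where it is.

The scaling is only an estimate, and the evidence does not extend across column brands. I need six overlaid injections of the top concentration, in its actual solvent and volume, with matching shoulders, widths, tailing and areas. If they disagree, I will compare diluents at equal load and then vary volume at fixed mass to tell solvent effects from overload.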